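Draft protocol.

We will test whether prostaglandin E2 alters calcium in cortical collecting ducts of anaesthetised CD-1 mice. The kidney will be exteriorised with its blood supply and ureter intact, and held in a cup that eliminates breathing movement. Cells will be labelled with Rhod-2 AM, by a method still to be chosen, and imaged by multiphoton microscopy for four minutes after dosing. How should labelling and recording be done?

Comments.

Most reviewers would ask about motion, but your cup deals with that. The harder matter is getting a reagent to cells embedded in an intact structure, where those it misses will appear inactive. Lysozyme applied to whole bacteria probably leaves some wall undigested for this reason, and is better added once detergent has exposed the wall.

Your ducts could likewise escape the dye and hide a real prostaglandin effect. Subcapsular injection loads proximal tubules but leaves ducts virtually unstained, even with sulfinpyrazone, probably owing to poor access. Pilot the following instead.

1. Locate distal segments by their late filling with intravenous green tracer.
2. Micropuncture the tubule or adjacent interstitium at several sites, slowly infusing about 10 µM dye.
3. Wait 30 minutes, then confirm labelled duct cytoplasm and continuing flow.
4. Record four minutes of baseline, because spontaneous threefold peaks can imitate a drug response.
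5. Compare mean signal and peak frequency with vehicle controls, and finish with local ATP.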